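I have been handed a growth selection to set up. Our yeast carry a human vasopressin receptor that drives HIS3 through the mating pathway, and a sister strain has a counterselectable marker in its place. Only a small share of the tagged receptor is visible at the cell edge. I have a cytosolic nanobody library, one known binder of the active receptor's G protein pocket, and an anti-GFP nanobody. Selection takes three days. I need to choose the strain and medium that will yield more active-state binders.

Most of this receptor is stuck inside the cell, and the nanobody will be present while it folds. A stabilizer could escort more to the surface. Below saturation, output fold change is roughly surface fold change times the fraction of signaling retained per receptor. If I select for silenced signaling, I may kill my best binders.

So I will first titrate agonist on the known binder and the anti-GFP control, both in the library vector. I will take background-subtracted growth rate ratios at zero and maximal agonist, adding enough 3-aminotriazole that growth is not saturated.

If the binder enhances, I will select HIS3 growth with agonist, gently enough to keep twofold enhancers, then discard clones that outgrow the control without agonist. If it inhibits, I will use the counterselection.

Retransformed hits need an agonist-affinity shift and no effect on an unrelated receptor. The chaperone explanation rests on correlation at one receptor, and library selection this way is untested, so I will also measure surface receptor with and without nanobody.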